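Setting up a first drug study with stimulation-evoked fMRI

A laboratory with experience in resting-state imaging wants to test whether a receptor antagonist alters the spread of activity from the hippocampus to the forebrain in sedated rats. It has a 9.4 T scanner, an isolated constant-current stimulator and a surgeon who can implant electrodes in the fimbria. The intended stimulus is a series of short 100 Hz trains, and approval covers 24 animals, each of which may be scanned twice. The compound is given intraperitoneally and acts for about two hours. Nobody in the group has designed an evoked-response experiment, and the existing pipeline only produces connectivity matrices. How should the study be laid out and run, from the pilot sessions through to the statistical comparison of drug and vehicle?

I'd use four rats for pilots and twenty in a blinded crossover, with drug and vehicle a week apart in balanced, random order. Implant MRI-compatible electrodes and allow at least a week for recovery.

In the pilots, start with biphasic pulses of 0.2 ms per phase, in ten 2-second trains a minute apart. Explore roughly 100 to 500 µA for a reproducible, submaximal forebrain response. Record hippocampal field potentials, because 100 Hz can trigger afterdischarges, and shorten or weaken trains if it does. Check the drug's effect on blood pressure too.

Use subcutaneous medetomidine, around 0.05 mg/kg followed by 0.1 mg/kg/h, and gradient-echo EPI with TR 1 to 2 seconds and TE about 15 ms. Acquire a stimulation run, inject through a preplaced intraperitoneal line, and repeat about 30 minutes later. Keep each rat's current fixed, monitor temperature, breathing and oxygenation, and verify tip positions afterwards.

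Before averaging or unblinding, classify every run by whether its first unfiltered hippocampal response recovers promptly. A prolonged one suggests afterdischarges, and even late responses can differ in those runs, mimicking a drug effect. If both patterns occur, compare treatments within each class as well as overall, and report the counts, which the drug may change.

Retain your realignment and registration, omit resting-state bandpass filtering and global signal regression, and fit a GLM in SPM or FSL with a fast rodent response function, modelling trains five to ten separately from the less stable early ones. Predefine one forebrain ROI and compare the change in its late responses after injection using a mixed model with treatment, session and a random rat effect. Reduced forebrain responses with preserved hippocampal responses support reduced spread. If repeat pilots show lasting changes, use parallel groups of ten instead.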